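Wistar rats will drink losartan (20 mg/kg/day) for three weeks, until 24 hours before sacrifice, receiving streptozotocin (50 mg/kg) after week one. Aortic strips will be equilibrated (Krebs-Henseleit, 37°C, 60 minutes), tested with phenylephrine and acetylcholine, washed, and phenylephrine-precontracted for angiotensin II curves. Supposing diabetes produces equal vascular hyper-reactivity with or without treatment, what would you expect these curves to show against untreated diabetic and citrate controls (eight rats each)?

Losartan and its longer-lived metabolite EXP3174 block the AT1 receptors being assayed, so carryover could depress the treated curves. However, their half-lives are measured in hours and their binding is reversible. A day without drug, followed by an hour in drug-free buffer, agonist testing and further washes, should leave too little to shift the response appreciably.

Given equal hyper-reactivity, the losartan-treated and untreated diabetic curves should therefore overlap within the scatter expected for eight rats. Both should show greater concentration-dependent contraction above the phenylephrine plateau than the citrate controls. The reading would be that diabetes enhanced the angiotensin II response and that losartan gave no lasting protection against it.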